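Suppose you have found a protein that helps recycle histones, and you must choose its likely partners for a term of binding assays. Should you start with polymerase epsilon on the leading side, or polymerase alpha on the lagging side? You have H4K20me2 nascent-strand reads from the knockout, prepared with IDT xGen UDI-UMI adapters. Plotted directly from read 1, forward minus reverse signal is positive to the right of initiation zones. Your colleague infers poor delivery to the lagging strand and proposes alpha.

Before ordering reagents, turn that plot upside down. With these adapters, SCAR-seq reportedly reads the nascent strand's complement, so partition is reverse minus forward, divided by their sum. Now the old histones favour the lagging strand. Delivery to the leading strand looks impaired, and epsilon becomes your better first candidate.

Would I stake a term on one methods note? I would first put MCM2-2A cells through identical library preparation and analysis. Their H4K20me2 is known to favour the leading strand, so whichever sign recovers that answer is the one to use.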